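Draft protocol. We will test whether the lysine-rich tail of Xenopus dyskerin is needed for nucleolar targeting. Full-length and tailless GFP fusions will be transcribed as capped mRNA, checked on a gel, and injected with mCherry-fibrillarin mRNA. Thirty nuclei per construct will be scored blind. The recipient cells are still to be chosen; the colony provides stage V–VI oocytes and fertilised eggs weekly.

Comments. The open choice decides whether your protein meets a structure under construction or a finished one. Finished structures can exclude latecomers when their binding sites are full and rarely fall free. A test for lost targeting then has no signal to begin with.

Oocyte nucleoli would put you in that position. Both fusions could look diffuse beside bright fibrillarin, and the tail's role would be unreadable.

Although its partners Gar1 and Nhp2 accumulate in those nucleoli, tagged dyskerin does not detectably do so, probably because the resident cores exchange slowly. It does accumulate in embryos, so complete the protocol this way:

1. Inject one- or two-cell embryos with the full-length mRNA, starting at 100–500 pg, and find the lowest clearly visible dose.
2. Image about a day later, after gastrulation.
3. Confirm that background-subtracted nucleolar intensity clearly exceeds nucleoplasmic intensity in unwashed nuclei.
4. Check that the deletion spares the partner-binding sites.
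5. Only then compare the tailless fusion with the full-length one in sibling embryos, confirming that both reach the nucleus.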